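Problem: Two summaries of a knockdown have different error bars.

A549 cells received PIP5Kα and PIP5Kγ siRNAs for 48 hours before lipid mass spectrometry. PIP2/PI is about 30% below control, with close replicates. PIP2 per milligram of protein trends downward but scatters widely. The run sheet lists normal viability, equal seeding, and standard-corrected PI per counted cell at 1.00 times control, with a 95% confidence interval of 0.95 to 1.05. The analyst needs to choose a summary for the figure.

Use PIP2/PI and report the decrease. This ratio misleads when a treatment changes PI per cell, as prolonged knockdown of both kinases sometimes does even in viable cultures. Falling PI then hides PIP2 loss and makes PIP seem to accumulate. Here, the run sheet already places PI within about 5% of control, so that problem is absent.

The fold change in PIP2 per cell equals the fold change in PIP2/PI multiplied by the fold change in PI per cell. Multiplying 0.70 by the limits of the PI interval gives roughly 0.67 to 0.74. The conclusion is the same at either end.

Proceed with the ordinary analysis.

1. Divide each lipid's signal by its internal standard to correct for recovery.

2. Divide corrected PIP2 and PIP by corrected PI from the same extract to account for cell input.

3. Compare knockdown with control within each independent experiment. Summarize the fold changes across experiments with their confidence intervals.

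4. Plot the ratios and describe PIP2 as reduced by about 30%. A change in PIP/PI well beyond the small uncertainty in PI can likewise be read as a change in PIP abundance.

5. Give the PI result and its interval in the legend, so readers can see that the denominator is sound.

The scatter in the protein-normalized values does not overturn this reading. Protein is measured in a separate assay with its own handling errors, whereas PI travels through extraction and analysis alongside PIP2. Replacing a demonstrably stable denominator with a noisier one would only sacrifice precision. There is also no need to label the result undetermined or add an acute inhibitor experiment to finish this figure. If the cell line, knockdown duration or treatment changes later, confirm PI stability for that new condition.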